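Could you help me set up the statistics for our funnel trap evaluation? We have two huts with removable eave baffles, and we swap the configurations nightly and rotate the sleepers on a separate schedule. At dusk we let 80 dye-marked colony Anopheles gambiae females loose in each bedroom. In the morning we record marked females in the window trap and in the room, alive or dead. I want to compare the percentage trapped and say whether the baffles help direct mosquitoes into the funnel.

A standard comparison of percentages will serve you well. Such percentages can mislead when huts fill with wild mosquitoes, because baffles may keep some out, and an emptier room raises the trap's share even if its catch is unchanged. Your 80 females begin the night in the bedroom under both configurations, so that concern about entry does not apply.

1. Make one row per hut-night, giving the date, hut, sleeper, configuration, number released, number trapped and number found in the room. Include only females from that evening's release, which is easier if you rotate dye colours.

2. Calculate the percentage trapped as 100 times the trap count divided by 80. List those found in the room and those not recovered alongside it, so that each row adds up to the release.

3. Fit a logistic regression of trapped versus not trapped, with configuration, hut and sleeper as fixed effects and date as a random effect. Mosquitoes released together may behave alike, so check for overdispersion and add a random effect for each release if needed.

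4. Report the estimated percentage under each configuration, their difference and the odds ratio, all with 95% confidence intervals.

5. Interpret the result directly. If the percentage is clearly higher with baffles, the trap caught more of the same starting number, and redirection toward the funnel is a reasonable explanation. If the interval covers both no effect and a useful gain, call the result inconclusive.

6. State that your conclusion concerns colony females already indoors.

Should you later move to wild mosquitoes, bear in mind that groups have had mixed results with baffles, and reduced entry may not occur everywhere. You could check at your site by comparing nightly trap, room and total counts between configurations. For the present experiment, the six steps above are sufficient.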